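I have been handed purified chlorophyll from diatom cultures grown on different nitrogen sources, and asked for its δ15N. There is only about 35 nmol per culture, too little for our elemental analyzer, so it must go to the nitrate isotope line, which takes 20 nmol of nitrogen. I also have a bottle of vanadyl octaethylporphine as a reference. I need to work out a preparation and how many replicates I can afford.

My first worry is that a greasy film will barely react with aqueous persulfate. If I budgeted for a tenth converting, I could not afford even one measurement. But my reference is hydrophobic too, and it oxidizes almost completely without ultraviolet help when the reagent is strongly basic. Low literature yields probably say more about hydroxide than about solubility.

So the recipe comes first: I will use 0.05 M recrystallized potassium persulfate in 0.5 M NaOH. At four nitrogens per molecule, I need 5 nmol per vial, which allows up to seven vials per culture. I will dry each aliquot in combusted glass, add 1 mL, seal it, and begin with a 55-minute autoclave cycle at 120°C. My yield is blank-corrected nitrate divided by 20 nmol. If that disappoints, I will check the base first.

I cannot assume diatom extracts behave like the pure reference. I will keep a six-hour irradiation in dichloromethane before drying, and run unirradiated splits and blanks alongside. Matching yields and δ15N would let me drop it.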